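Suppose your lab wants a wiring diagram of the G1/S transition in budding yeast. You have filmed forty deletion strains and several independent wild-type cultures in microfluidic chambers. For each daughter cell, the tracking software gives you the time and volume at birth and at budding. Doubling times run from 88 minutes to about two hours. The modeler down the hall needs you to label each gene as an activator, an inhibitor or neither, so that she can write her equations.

Each row in your table comes from a daughter that was born, waited, and grew while waiting. Small newborns wait longer, but at a given birth size the wait hardly depends on growth rate. The growth achieved does, because ln(V_exit/V_birth) = μT, where μ is specific growth rate and T is G1 duration. Stretch the doubling time from 90 to 120 minutes and a quarter of that log gain disappears with no change in timing. Label genes by volume, and your diagram will acquire false inhibitors and lose real activators.

So take the labels from minutes spent in G1.

First, keep daughters born at least 100 minutes before filming stopped, or you will selectively lose long waits. You need at least 100 per strain, and 300 to confirm a hit.

Second, find where the central 80% of mutant birth sizes overlaps the central 80% of wild-type ones, and cut that interval into ten equally wide bins.

Third, take mutant median duration minus wild-type median duration in every bin. The average difference is your score.

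Fourth, do a rank-sum test per bin and combine the P values by Fisher's method, with 0.001 as your initial cutoff.

Fifth, put the wild-type replicates through the same procedure to estimate false positives and choose a minimum effect.

Among strains that pass, positive scores suggest deleted activators and negative scores suggest deleted inhibitors. Now cross-check against size-matched volume gain. Low gain with normal timing means a growth defect, while a shorter G1 without lower gain is probably noise.

We are assuming that mutations slow cells much as poor nutrients do, and the rule is supported only for daughters at doubling times of 86–124 minutes. Film wild type on carbon sources covering your strains' rates, and see whether the curves of duration against birth size coincide. Finally, warn the modeler that altered budding time could reflect bud emergence rather than commitment.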